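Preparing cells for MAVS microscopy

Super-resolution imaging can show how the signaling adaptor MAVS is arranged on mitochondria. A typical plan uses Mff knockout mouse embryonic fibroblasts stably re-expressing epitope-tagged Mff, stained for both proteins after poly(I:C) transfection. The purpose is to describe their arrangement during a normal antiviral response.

Good tag staining and divided mitochondria do not establish that the response is normal. In these fibroblasts, stable wild-type Mff can lose antiviral function through heavy S146 phosphorylation, so the images could depict defective signaling.

First measure IFN-β mRNA, with and without transfected poly(I:C), at 8 h. The tagged line should clearly outperform empty-vector knockouts and shift toward wild-type cells. If it falls short, examine phosphorylated and total Mff by blot, then retest using transient wild-type Mff or stable S146A, both of which restore induction. Reserve microscope time for the cells that pass.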